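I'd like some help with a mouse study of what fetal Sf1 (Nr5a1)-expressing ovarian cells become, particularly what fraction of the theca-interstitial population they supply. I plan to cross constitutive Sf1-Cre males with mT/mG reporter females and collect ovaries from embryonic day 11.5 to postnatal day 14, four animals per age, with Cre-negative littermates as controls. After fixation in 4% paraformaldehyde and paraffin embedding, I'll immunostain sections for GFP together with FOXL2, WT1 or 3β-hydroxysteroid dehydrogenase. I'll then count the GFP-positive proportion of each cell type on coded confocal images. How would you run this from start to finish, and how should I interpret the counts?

Let's draw two clocks. Cre can recombine the reporter and produce visible GFP within roughly a day of Sf1 switching on, and the mark is permanent. Our experiment runs for about three weeks. Theca cells differentiate mainly from the first postnatal week onward, and they express Sf1 as part of becoming steroidogenic. A cell recruited from an Sf1-negative precursor at day 7 therefore has several times the interval it needs to turn green by day 14.

Now we compare outcomes. Whether fetal Sf1-positive cells supply 20% or 90% of the theca, nearly all 3β-hydroxysteroid dehydrogenase-positive cells should end up labelled. The readout saturates, and negative cells may just reflect incomplete recombination or transgene activity. Neither Cre-negative littermates nor the age series can separate inherited label from new label.

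We also have a smaller counting problem. Membrane GFP on neighbouring cells lies closer than confocal resolution, so thin theca cells can borrow a green outline. A nuclear reporter would help, although it would not fix the timing.

To run this, we would cross inducible Sf1-CreERT2 males to reporter females and give one tamoxifen pulse at about embryonic day 11.5 or 12.5. Labelling lasts roughly one to two days, ending well before theca differentiation. We would include Cre-positive vehicle controls for leakiness and prepare for caesarean delivery and fostering, since tamoxifen can disrupt birth. We would collect ovaries about 48 hours after the pulse to measure labelling among SF1-positive cells, then at birth and days 7 and 14. After fixation, embedding and antigen retrieval, we would stain as planned, adding a nuclear stain and laminin to mark follicle boundaries, and count per animal.

The GFP-positive theca fraction then gives a minimum contribution from cells expressing Sf1 during the pulse, which we can cautiously adjust for labelling efficiency. With the constitutive cross, we should expect very high counts that mean only past or present Sf1 expression and cannot give the fetal fraction.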